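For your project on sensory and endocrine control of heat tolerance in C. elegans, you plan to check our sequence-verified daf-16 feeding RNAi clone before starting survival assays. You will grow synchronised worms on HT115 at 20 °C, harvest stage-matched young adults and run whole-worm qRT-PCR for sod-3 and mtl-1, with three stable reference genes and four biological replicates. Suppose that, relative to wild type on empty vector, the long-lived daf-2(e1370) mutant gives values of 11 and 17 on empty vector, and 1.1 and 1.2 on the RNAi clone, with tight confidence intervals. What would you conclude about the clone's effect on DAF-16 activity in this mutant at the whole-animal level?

On empty vector, the mutant has 11 times the wild-type level of sod-3 and 17 times that of mtl-1, as expected when reduced insulin signalling releases DAF-16. On your clone, those values fall to 1.1 and 1.2. For both genes, about 99 percent of the excess has gone, and the tight intervals make sampling noise an implausible explanation.

The bacteria are food as well as a delivery vehicle, and diet can shift stress gene expression. However, both groups eat HT115, and with the usual matched plates they also meet the same inducer and antibiotic. The double-stranded RNA occupies the silencing machinery and could hit unintended transcripts, but there is little reason for either effect to return two different DAF-16 targets so neatly to baseline. Bacterial RNA carried into the extract could confuse a measurement of daf-16 itself, but it should not amplify with sod-3 or mtl-1 primers.

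Growth at 20 °C lets this mutant reach adulthood, though more slowly than wild type, and knocking down daf-16 can relieve that delay. Harvesting by the clock could therefore mislead, but these animals are matched by stage. Small remaining differences in germline or embryo content are unlikely to produce changes of tenfold or more, and three stable reference genes make a normalisation artefact similarly unlikely.

Extracting whole worms also averages their tissues. Feeding RNAi works poorly in most neurons, so neuronal DAF-16 could remain active while contributing little to the total. That would matter for a later claim about sensory neurons, but it does not undermine a statement about the whole animal. Nor does reaching the wild-type level imply that no protein remains, since wild-type worms have some DAF-16 activity themselves.

I would conclude that the clone strongly suppresses DAF-16 activity in daf-2(e1370), removing essentially all of the elevation reported by these two targets at the whole-animal level. I am confident in that reading and would proceed to the survival assays without further validation of the clone.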